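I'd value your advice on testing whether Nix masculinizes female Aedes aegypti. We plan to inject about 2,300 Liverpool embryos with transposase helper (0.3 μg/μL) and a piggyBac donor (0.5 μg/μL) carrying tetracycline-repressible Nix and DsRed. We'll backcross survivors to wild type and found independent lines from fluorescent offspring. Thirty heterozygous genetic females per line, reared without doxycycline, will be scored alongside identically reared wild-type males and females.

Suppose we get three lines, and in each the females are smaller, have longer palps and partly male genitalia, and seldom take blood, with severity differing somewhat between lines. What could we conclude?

I'll start by following one of these females through development. She inherited the construct, so she never experienced the injection or its damage. Without doxycycline, the system permits Nix expression as she grows and builds her adult structures. Nix can then shift doublesex and fruitless splicing towards the male forms. Her palps and genitalia are fixed during metamorphosis, so they still record that exposure when she is scored.

Could she instead be responding to a gene disrupted by piggyBac? With one line I would take that seriously. Here, three independent insertions would each have to produce a dominant effect on sexual development, all in the same male direction. Given how many TTAA sites piggyBac can use, that is very unlikely. Insertion position much more plausibly adjusts how much Nix she makes, explaining the differences in severity.

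I also wonder about the burden of making the tetracycline transactivator and DsRed. That could leave her somewhat smaller or less inclined to feed, but to explain the whole result it would have to lengthen her palps and build male genital structures. General sickness doesn't plausibly do that, and the identically reared controls make diet or crowding a poor explanation too.

I would conclude that ectopic Nix is sufficient to partially masculinize genetic females, with the variation between lines probably reflecting expression level or pattern. The palps and genitalia are the strongest evidence. Smaller size and infrequent feeding fit, although the feeding result doesn't separate reduced appetite from altered mouthparts. The experiment would not establish complete conversion to functional males or show that Nix is necessary in normal males. Suppression in doxycycline-reared siblings and detection of male doublesex transcripts would be useful confirmation, but the agreement among three lines already supports the conclusion.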